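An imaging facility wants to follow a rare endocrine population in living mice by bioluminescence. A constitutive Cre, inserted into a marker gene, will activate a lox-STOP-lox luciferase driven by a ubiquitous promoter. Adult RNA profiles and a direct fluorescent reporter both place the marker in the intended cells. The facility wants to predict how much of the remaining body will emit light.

Base the prediction on the marker's expression at each stage from oocyte through cleavage, blastocyst, implantation and early post-implantation, as well as in adults.

The reason follows from how a cell acquires luciferase. Let p(s) be the probability that an intact reporter in its ancestry recombines during stage s. The cell stays dark only by escaping at every stage, so its probability of being labeled is:

P = 1 − [1 − p(1)] × [1 − p(2)] × … × [1 − p(n)].

An adult direct reporter informs only the last factor. One early p near 1 makes P nearly 1 throughout the body, while intermediate values produce mosaics. Thus Tnfrsf17 (BCMA), restricted to antibody-secreting cells in adults but briefly transcribed in 4- to 8-cell embryos, yields a constitutive Cre that labels the whole animal.

No established conversion links transcript abundance to p, and floxed alleles differ in sensitivity. Therefore, assay blood and unrelated organs in the first litter against Cre-negative reporter littermates. If the locus fires early, consider adult-induced CreERT2, using uninduced controls to verify that the early probabilities are near zero.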